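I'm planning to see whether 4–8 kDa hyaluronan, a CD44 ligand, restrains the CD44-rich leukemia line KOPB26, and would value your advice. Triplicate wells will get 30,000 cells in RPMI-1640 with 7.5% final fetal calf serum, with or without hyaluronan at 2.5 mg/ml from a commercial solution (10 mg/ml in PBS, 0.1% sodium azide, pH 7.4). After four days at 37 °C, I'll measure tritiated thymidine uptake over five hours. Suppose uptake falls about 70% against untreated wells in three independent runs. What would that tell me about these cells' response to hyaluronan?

Let's start with what goes into a treated well. To get from 10 mg/ml to 2.5 mg/ml, we make a quarter of the culture volume stock solution. That brings in 0.025% sodium azide, or about 3.8 mM, which the untreated wells never see.

Is that enough to matter? Azide inhibits cytochrome c oxidase, and low millimolar concentrations substantially impair respiration. Leukemia cells may survive on glycolysis, but over four days we'd expect slower growth and possibly death. Losing just under two doublings would give us a 70% fall in uptake, so the preservative could plausibly produce the whole effect. It would also do so in all three runs, whatever the cells' CD44 level.

We're also replacing a quarter of the volume with PBS. With final serum matched, that nutrient dilution is probably a much smaller effect, and we can easily match it in the controls.

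So the result would tell us that this commercial solution suppresses thymidine uptake, with azide the leading explanation, and would leave the response to hyaluronan unknown. We should use preservative-free, low-endotoxin hyaluronan and give control wells the same volume of its vehicle. Dissolving powder is safer than dialysing this stock, since 4–8 kDa chains can escape through common membranes. Alongside, we can run 25% PBS with 0.025% final azide to see what the original vehicle does alone. If azide-free hyaluronan still lowers uptake, we can then use viable counts to separate arrest from death, and CD44 blockade or knockout to test the receptor's role.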